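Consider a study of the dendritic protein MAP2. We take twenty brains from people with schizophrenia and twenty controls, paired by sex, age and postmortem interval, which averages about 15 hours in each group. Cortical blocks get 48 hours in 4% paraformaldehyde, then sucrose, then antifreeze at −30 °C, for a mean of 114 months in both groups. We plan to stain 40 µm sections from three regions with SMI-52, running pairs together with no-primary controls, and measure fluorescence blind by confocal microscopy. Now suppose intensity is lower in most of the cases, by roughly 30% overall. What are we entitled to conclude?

Let's put a case beside its control and ask what differs besides diagnosis. MAP2 is vulnerable to proteolysis after death, and more than nine years in storage could cost some antigenicity, so neither section need be as bright as fresh tissue. But we have paired on postmortem interval, fixed identically, balanced mean storage time and stained partners together. A shared proportional loss drops out of our ratio.

Would it really cancel? Equal means don't guarantee equal losses if decay is nonlinear, so let's size what remains. Even at an illustrative loss of 3% an hour, our cases would need roughly twelve extra hours to fall 30% behind, and both groups average 15. Storage may differ within pairs, but those differences run in both directions, and fixed tissue at −30 °C changes slowly. That could add scatter, but it is a poor explanation for a deficit in most cases. We haven't matched on medication, smoking or manner of death, though, so we can't separate the illness from everything that accompanies it.

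Next we ask whether equal amounts of MAP2 would give equal fluorescence in both groups. SMI-52 reports accessible epitope, which could fall with less protein, fewer dendrites, or altered modification or binding partners. Our no-primary controls account for background but can't distinguish these possibilities. Each would still be a real difference between the tissues, so this limits the mechanism we can claim while leaving the finding intact.

Provided the paired interval excludes zero, we can conclude that MAP2 immunoreactivity is roughly 30% lower in the sampled cortex of people with schizophrenia, and that postmortem delay and storage are unlikely to explain it. We should report it as an association with diagnosis. To go on and claim loss of MAP2 protein or dendrites, we would need peptide-level quantification or an independent structural marker.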